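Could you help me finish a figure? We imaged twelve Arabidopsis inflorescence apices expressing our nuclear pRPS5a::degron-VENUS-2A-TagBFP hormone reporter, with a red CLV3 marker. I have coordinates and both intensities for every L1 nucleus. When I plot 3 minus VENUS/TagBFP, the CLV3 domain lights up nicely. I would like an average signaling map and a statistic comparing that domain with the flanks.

Image a matched degron-free line before finishing this figure. On its own, pRPS5a-driven VENUS-2A-TagBFP gives a reduced ratio at the center, so your plot would light up there even with no hormone-dependent degradation. You need to measure how large that effect is in your plants.

Grow both lines together and acquire them identically. Align the apices by CLV3 and primordium position, and calculate R = VENUS/TagBFP for each L1 nucleus.

Divide each control apex's ratios by its peripheral median, then average across plants in bins fine enough to resolve the CLV3 domain. This gives the baseline B(x), which belongs in the figure. Replot the sensor as 3 − R/B(x), provided 3 exceeds every corrected ratio. The correction assumes both lines share one multiplicative bias and has not been validated, so seek independent support, such as a FRET sensor.

For your statistic, take each plant's uncorrected center/periphery ratio and divide the sensor mean by the control mean. Bootstrap plants from both lines, and claim stronger central signaling only if the interval lies clearly below one.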